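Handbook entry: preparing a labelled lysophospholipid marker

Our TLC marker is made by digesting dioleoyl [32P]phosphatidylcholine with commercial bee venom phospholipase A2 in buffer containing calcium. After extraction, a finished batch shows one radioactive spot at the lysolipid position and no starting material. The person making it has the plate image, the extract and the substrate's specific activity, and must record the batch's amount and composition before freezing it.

A single radioactive spot can mislead when this enzyme is used on phosphatidic acid. The resulting lysophosphatidic acid has an exposed phosphate monoester, which contaminating phosphatase can remove to leave unlabelled monoglyceride. Here the substrate is phosphatidylcholine. Its phosphate, like that of lysophosphatidylcholine (LPC), is a diester and is not a substrate for such a phosphatase, so the ordinary workup applies.

1. Match the spot to an LPC standard and compare it with an undigested sample. This confirms the product's identity and shows that digestion is complete.

2. Count a measured aliquot and scale to the whole extract. Some LPC is lost during extraction, so the stock is assigned from what was recovered.

3. Divide those counts by the substrate's decay-corrected specific activity. Each LPC molecule keeps its parent's single phosphorus, so this gives moles directly.

4. Record the contents as LPC plus oleic acid, because the released fatty acid is extracted too. No search for monoglyceride is needed.

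5. Freeze the batch with its counting date so that later users can correct for decay.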